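Anyone handed a paraffin block might assume that its fluorescent proteins are dead. Abundant reporters can nevertheless shine once the wax is removed, probably because even a small surviving share is enough to see.

Expansion microscopists digest gel-embedded brain with protease, which seems to rule out further antibody staining. Yet restaining can brighten it, possibly because recognizable fragments remain. Both treatments spare enough of what is actually detected.

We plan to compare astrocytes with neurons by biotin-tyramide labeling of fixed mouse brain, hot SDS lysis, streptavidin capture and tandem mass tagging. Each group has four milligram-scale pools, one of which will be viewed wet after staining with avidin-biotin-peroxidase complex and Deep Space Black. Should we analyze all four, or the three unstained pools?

Staining, like embedding or digestion, alters a specimen conspicuously without necessarily removing its detectable part. That part is now biotin bonded to protein, and assuming it lost would widen the confidence intervals by about 30%. No second labeling is needed here, because lysis probably dislodges the avidin. On the limited evidence available, stained and unstained pools give similar abundances.

Analyze all four. Lyse each separately in the 4% SDS buffer, with sonication and an hour at 99 °C, then equalize protein input and dilute to 2% SDS for capture. Record which channels hold stained tissue, and check that they cluster with their groups. Only a consistent shift beyond the unstained scatter calls for a staining covariate or exclusion.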